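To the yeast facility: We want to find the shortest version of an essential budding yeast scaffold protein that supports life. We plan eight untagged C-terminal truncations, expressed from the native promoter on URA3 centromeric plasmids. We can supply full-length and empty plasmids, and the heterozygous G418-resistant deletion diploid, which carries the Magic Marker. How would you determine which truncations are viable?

Interference from a tag is the usual worry with such a series, but your proteins have none.

The difficulty is that you are looking for the point where a fading function reaches zero. Any readout with a background tends to put that point too early, where the signal merely stops standing out. If we relied on haploid-selection plates, your shortest working fragments might be lost among stray colonies, and you would overestimate the length required.

With whole genes, such plating can miss about a third of real rescue, including partial and even native rescue, probably in part through this masking. Labs differ on this, so it needs checking for your series.

We suggest plating first, accepting clear, plasmid-dependent positives, and dissecting every other truncation with both controls. Start with twenty tetrads on nonselective medium, and continue to about fifteen plasmid-bearing wild-type spores. After a week, score small colonies and third survivors as rescued if they grow on G418 and without uracil but die on 5-FOA. Your answer is the shortest fragment that repeatedly rescues, with shorter ones called inviable only after dissection finds no rescue and both controls behave.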